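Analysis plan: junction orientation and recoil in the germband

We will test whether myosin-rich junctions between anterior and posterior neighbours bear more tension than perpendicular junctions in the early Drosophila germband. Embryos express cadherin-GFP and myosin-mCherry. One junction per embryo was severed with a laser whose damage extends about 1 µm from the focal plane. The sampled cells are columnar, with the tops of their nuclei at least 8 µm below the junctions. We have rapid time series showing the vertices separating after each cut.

The nuclei begin at least 8 µm down, and the damage reaches only about 1 µm. That gap matters because in flat, overlapping epithelia such as the amnioserosa, a cut can strike a nucleus lying just under the junction, and such hits are associated with outward movement that resembles tension. Here the nuclei are out of reach. We will therefore read separation as ordinary recoil, with no added nuclear label or repeat experiment.

We will track both vertices of each severed junction and calculate initial recoil speed as the increase in their separation divided by elapsed time, using the earliest frames after the cut. Junction orientation and myosin intensity will be measured before cutting, by someone who has not seen the response. Distant uncut junctions will provide the background movement over the same interval.

We will compare speeds between orientations with the embryo as the replicate, and report the difference with its confidence interval. Faster recoil will be interpreted as greater tension, assuming similar viscous resistance in the two groups.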